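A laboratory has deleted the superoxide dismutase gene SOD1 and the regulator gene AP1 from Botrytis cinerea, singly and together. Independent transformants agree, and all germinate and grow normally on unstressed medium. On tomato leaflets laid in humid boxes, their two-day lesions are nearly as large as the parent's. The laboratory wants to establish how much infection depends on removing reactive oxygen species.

Detached tomato can conceal most of this dependence. Even ap1 mutants, once considered normal, can be attenuated elsewhere. Inoculate all strains simultaneously on tomato and on attached bean, Nicotiana benthamiana and Arabidopsis. Use ungerminated conidia at 100,000/mL, three runs, five plants per host and at least three inoculations per plant and strain.

At 48–60 hours, record the fraction of inoculations forming lesions. Subtract droplet area from infected area and divide by the parent's mean for that host and run. Fit strain, host and strain × host, accounting for run and plant. If the interaction is supported, report each host separately.

Next, infect wild-type Arabidopsis and a line with impaired activation of RBOHD, the oxidase behind the host's burst. Because the parent also benefits slightly, calculate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants), with a confidence interval. R above one supports a role for host oxidants, although rescue is usually partial.

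Evidence for this host ranking is limited. Compare attached and detached leaves of one species before attributing differences to species.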